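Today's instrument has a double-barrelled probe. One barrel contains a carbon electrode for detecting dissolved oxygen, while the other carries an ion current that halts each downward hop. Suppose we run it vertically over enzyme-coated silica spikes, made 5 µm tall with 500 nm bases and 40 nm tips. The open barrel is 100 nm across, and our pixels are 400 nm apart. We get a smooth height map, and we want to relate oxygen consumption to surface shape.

You might expect this bulky probe to draw fat spikes, and conclude that ours have gone. But broadening assumes that every surface stops the probe. Our feedback is still ionic, and a wall running alongside the opening barely blocks ions. The current may reach its setpoint only near the floor.

So calculate the wall angle: arctan[(base width − tip width)/(2H)], where H is height. We get under 3° from vertical, with tips smaller than both aperture and pixel. We could lose all five micrometres, and finer pixels won't make those walls detectable.

Instead, lean the probe and its hopping axis to θ = 33° above the substrate. Isolated spikes then require hops exceeding H/sin θ, about 9.2 µm. They cast shadows H/tan θ long, about 7.7 µm, so turn the sample and repeat. You should expect steps in the raw image. Correct the slope and calculate height as w sin θ + u cos θ, taking w back along the probe and u perpendicular and upward.

Evidence for this disappearance is limited, so try your probe on spikes verified by electron microscopy, look for contact damage afterward, and measure the tilted noise on a grid.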